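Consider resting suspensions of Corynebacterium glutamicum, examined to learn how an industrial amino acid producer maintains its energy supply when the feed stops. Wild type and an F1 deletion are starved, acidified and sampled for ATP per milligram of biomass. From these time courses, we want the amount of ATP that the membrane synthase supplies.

Begin by removing baseline and handling effects:

R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

In a simple additive picture, acid gives R(wild type) = S + B, where S requires intact synthase and B arises otherwise. A deletion removes S but may also scale the other routes by a factor c, so R(mutant) = cB. Subtraction yields

R(wild type) − R(mutant) = S + (1 − c)B.

This equals S only if c is one or B is zero. A flat F1 trace cannot distinguish B = 0 from c = 0, and starved F1 deletions can lose substrate-level ATP production.

We therefore need an independent check on c. Give a parallel portion of every starved batch 5 mM glucose, which supplies ATP without the synthase. Include an FO deletion too, because it may remain competent and reveal a nonzero B.

Subtract only a mutant with a glucose response near wild type's. If none has one, S is undetermined. The estimate stays provisional, since B's source is unknown and glucose tests c indirectly. Which deletion qualifies must be checked in each organism.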